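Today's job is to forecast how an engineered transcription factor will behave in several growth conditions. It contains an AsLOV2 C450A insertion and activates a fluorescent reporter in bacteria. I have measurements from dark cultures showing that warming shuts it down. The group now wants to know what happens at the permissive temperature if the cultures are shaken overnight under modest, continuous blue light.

The word that matters most to me is "overnight." I would trust C450A during a quick transfer across the bench, but losing the adduct-forming cysteine does not secure the dark state for hours. The flavin is still there, and its photoreduction probably allows a lit-like conformation.

I will get the irradiance and multiply it by the exposure in seconds. My benchmark for sufficient light is 6 W/m² for 16 hours, or about 350 kJ/m². I cannot assume that smaller doses are safe.

If our exposure is comparable, I will forecast low reporter output. Taking heat inactivation as a guide, I would start with at least roughly tenfold repression, although support beyond one transcription factor is limited.

To check, I will request lit and dark cultures at the same measured temperature, plus a warm, dark set. Insert-free and effector-free strains will show nonspecific effects and background. After normalizing fluorescence to density, I will divide dark by lit. All our temperature comparisons should stay in darkness.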